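Hatch counts are supposed to reveal whether a mutation in a mother fly damages her embryos. I've been reading that the inbred parent stock, the obvious control, can lose many embryos itself, apparently at the very start of development. Two different failures then give similar counts, and the mutation is overlooked.

A mouse case errs the other way. Animals engineered to give access to inhibitory neurons can seize after surgery even without those neurons being destroyed, possibly because the insertion weakens inhibition. Destroying them then seems more epileptogenic than it is. Neither standard stock is as healthy as assumed.

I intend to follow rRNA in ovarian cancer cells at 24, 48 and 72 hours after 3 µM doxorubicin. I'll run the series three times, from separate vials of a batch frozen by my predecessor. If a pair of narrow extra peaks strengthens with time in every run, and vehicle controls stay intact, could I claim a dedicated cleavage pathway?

My three vials are really one stock, whose health I'm taking on trust. Any resident problem would recur each time and masquerade as drug action. The candidate here is Mycoplasma, which can make treated cells yield discrete bands where clean ones typically yield diffuse fragments. As with the mice, I'd be overcrediting my intervention, this time with specificity. But counting flies' eggs or monitoring unablated mice reveals their defects, whereas my vehicle traces could conceal mine.

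I couldn't claim a pathway, then. I'll save material from each run for Mycoplasma PCR, and label narrow peaks as possible contamination meanwhile. A positive result means repeating with clean cells, where a switch to smearing would implicate infection. I'll follow up cleavage only if clean cells give the peaks too.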